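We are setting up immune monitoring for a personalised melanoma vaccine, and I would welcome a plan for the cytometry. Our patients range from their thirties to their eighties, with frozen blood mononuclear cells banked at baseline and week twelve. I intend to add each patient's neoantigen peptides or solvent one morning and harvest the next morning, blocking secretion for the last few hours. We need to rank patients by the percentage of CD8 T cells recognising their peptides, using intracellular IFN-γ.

Your most useful change is to harvest after about eight hours. If you must wait until morning, remove unconventional lineages before drawing the CD8 gate.

Over a day, IFN-γ from true responders can induce further IFN-γ in NK, γδ and mucosal-associated invariant T (MAIT) cells, until these dominate the positive events. Solvent wells never start that chain, so they cannot correct for it. The recruited cells also pass a CD69 gate.

MAIT cells are mostly CD8+, and their share of that gate, f, varies with age, sex and individual:

Measured response = (1 − f) × conventional response + f × MAIT response.

Suppose two patients each have a true response of 0.3%, and a tenth of their MAIT cells join in. With f at 1% and 8%, they would read about 0.4% and 1.1%, giving a false ranking.

Build the panel around this order:

1. Keep viable CD3+ lymphocyte singlets, which eliminates NK cells.
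2. Discard TCRγδ+ events.
3. Discard MAIT cells, defined as Vα7.2+CD161-high or MR1/5-OP-RU tetramer-positive. If using antibodies, require both markers, because each also occurs on conventional cells. You may also discard Vα24-Jα18+ invariant NKT cells.
4. Split the remainder into CD4 and CD8, and count IFN-γ+ events.
5. Divide by the corresponding conventional population and subtract the solvent result obtained through identical gates.

This effect is established for spike peptides after vaccination. It is plausible with neoantigens, but its magnitude and onset need checking, so run both durations on spare vials from several patients. Identify the lineages of the IFN-γ+ events and see how each patient's value changes with exclusion. Also confirm that stimulation does not lower the measured MAIT frequency, as downregulated markers could let them slip through.

For unresolved cases, pretreat with 10 μg/ml blocking anti-CD119, against IFN-γ receptor 1, and include an isotype control. Bystander production should decline while conventional responses remain.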